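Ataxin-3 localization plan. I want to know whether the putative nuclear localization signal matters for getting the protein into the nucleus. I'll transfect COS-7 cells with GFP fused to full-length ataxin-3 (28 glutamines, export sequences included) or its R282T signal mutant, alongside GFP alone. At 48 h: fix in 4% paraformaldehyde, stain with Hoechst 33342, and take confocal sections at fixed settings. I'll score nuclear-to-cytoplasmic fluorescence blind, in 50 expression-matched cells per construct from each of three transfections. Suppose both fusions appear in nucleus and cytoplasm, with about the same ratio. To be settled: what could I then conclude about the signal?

Let's imagine we declare the signal irrelevant and later learn that it does drive import, although expression matching, imaging and the GFP control all looked fine. Working backwards, the step we never observed is entry itself. We measured where protein had settled after 48 hours.

We can write that ratio roughly as the total entry rate constant divided by the total exit rate constant. Export alone does not erase an import defect: if we halve entry and leave exit unchanged, the ratio of mobile protein halves. But if export keeps the nuclear pool modest and other routes supply much of the entry, removing a weak signal produces only a small shift. Binding in either compartment can blunt it further. A signal providing a fifth of entry could disappear into the scatter. That is quite plausible here, because ataxin-3 shuttles, has partners that could carry or retain it, and at about 70 kDa with GFP may still leak through pores over two days.

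We also have to ask whether R282T disables the signal. Changing a key basic residue often does, but nothing here verifies it, and partial activity would narrow the difference again. Free GFP cleaved from both fusions could also equalise the ratios, although it would have to be abundant, which is less likely and easily checked by blotting.

So we could conclude that R282T does not detectably change the steady-state distribution, and that the mutant still reaches the nucleus. That argues against this residue controlling the dominant entry route, but does not show that the signal is inactive or contributes nothing. To settle that, we would compare initial nuclear accumulation rates after photobleaching the nucleus, with and without brief leptomycin B to block CRM1-dependent export. We would also attach the wild-type and mutant signals to a reporter too large to diffuse in, testing both the signal and the mutation directly.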